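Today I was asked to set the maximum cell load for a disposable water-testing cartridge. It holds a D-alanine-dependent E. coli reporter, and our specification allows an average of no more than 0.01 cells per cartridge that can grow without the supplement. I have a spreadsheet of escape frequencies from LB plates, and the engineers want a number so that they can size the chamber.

The load is 0.01 divided by the escape frequency, so any undercount inflates it. LB probably bursts escapees whose walls are short of D-alanine, which could make my limit about ten times too generous. That factor is too thinly supported to apply blindly.

I'll first plate the same washed cultures on LB and on brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate, taking supplemented viable counts on each. Whichever gives more confirmed escapees per viable cell sets the load, using its upper confidence limit.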